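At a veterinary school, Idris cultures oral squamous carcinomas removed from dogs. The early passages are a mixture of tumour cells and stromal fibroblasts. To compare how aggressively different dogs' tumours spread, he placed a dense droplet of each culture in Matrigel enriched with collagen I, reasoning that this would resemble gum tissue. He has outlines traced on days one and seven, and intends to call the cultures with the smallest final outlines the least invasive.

A small outline may simply mark the culture whose fibroblasts pulled hardest. Collagen I activates these cells, and their contraction can wreck a gel by around day five. Idris should leave the collagen out and spot onto 4 mg/mL Matrigel alone. To encourage spreading, he should feed one part complete endothelial growth medium (EGM-2) to one part medium collected from tumour fibroblasts. The recipe comes from human head and neck cultures, so before ranking the dogs he should watch each isolate for a full week, checking for outgrowth and gel retraction.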